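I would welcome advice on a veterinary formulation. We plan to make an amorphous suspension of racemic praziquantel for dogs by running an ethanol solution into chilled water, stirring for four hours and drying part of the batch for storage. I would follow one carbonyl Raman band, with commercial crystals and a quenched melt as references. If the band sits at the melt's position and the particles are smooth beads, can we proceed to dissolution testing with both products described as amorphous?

Those two observations would leave the form undecided. Moving away from the commercial crystals' band does not exclude other crystal forms. Dried (S)-ibuprofen precipitate, for example, is a distinct crystal whose marker coincides with the melt's. Smooth, wet beads of that drug can also contain crystalline material. My own view is that the crystals grow inside droplets and inherit their shape. I would not predict the same behavior for praziquantel, but I would test for it as follows.

Begin with full-range reference spectra of your crystals and melt, plus an ethanol and water blank so that solvent peaks do not confuse you.

Draw wet samples within minutes of mixing, partway through and at four hours. Keep the milky liquid apart from anything that settles or sticks to the vessel. Treat the dried powder as a further sample, since isolating it may change its form.

Put most of your effort into comparing whole spectra and testing the same particles for order. Overlay each spectrum on the melt, including the C–H stretching region from 2850 to 3100 cm⁻¹, and look for added peaks or sharpening. Then place those beads between crossed polarizers and rotate the stage, watching for birefringence. This is where I would begin for your compound. Second harmonic generation is a poor choice, because many racemates form centrosymmetric crystals that it cannot see.

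If any beads show the melt's carbonyl position together with birefringence or spectral differences, stop classifying by that band and confirm by powder diffraction. Add any confirmed new form to your reference set. Repeat the check if you change the medium.

Judge the four-hour suspension and the dried powder separately. Send each to dissolution testing as amorphous only when its entire spectrum agrees with the melt and the test for order is negative.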